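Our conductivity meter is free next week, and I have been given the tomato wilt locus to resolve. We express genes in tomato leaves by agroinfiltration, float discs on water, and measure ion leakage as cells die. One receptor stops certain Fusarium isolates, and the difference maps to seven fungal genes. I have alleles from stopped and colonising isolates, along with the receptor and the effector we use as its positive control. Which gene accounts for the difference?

That positive control belongs in my test patches too. Every isolate might express this effector, making it invisible to mapping, while colonisers carry a suppressor at the locus. Infiltrating a suppressor with just the receptor would leave a healthy patch, exactly like an irrelevant gene.

I'll check the effector's sequence and expression in colonisers. My first layout will compare receptor alone (B), receptor plus effector (D), and both plus each allele (S) on matched leaflets. Receptor-plus-allele patches will test ordinary recognition, and patches lacking receptor will reveal nonspecific effects. Bacteria carrying a neutral construct will equalise total density while the effector strain's density stays fixed, since dilution could resemble protection.

Death raises conductivity, so rescue lowers it. I can still use (S − D)/(B − D) within each plant, because both differences change sign, provided D clearly exceeds B.

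I want a colonising allele that reduces leakage while its counterpart does not, with neither changing background. That would be overexpression evidence with no mechanism attached, so I'll also check whether the alleles predict which isolates cause wilt.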